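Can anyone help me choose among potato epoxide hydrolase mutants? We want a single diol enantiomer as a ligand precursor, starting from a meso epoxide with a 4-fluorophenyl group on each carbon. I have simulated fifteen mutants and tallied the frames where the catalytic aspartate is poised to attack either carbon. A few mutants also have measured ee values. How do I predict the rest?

Both of your reacting carbons carry aryl rings. Their clashes and conjugation can change as the new bond forms, at distances classical simulations never reach. Your tallies may therefore pick the major enantiomer no better than a coin, however long you run.

Compare the two ring-opening transition states instead. Build a cluster of 300–350 atoms covering the substrate, aspartate, other catalytic residues and pocket walls. Set mechanistic protonation states, cap severed bonds with hydrogen and anchor selected edge atoms. Optimize the bound reactant and both transition states using B3LYP-D3(BJ)/6-31G(d,p). Obtain frequencies, zero-point energies and SMD solvation (dielectric 4) there, and add both corrections to 6-311+G(2d,2p) single points.

Subtract the wanted transition state's energy from the unwanted one's. Then ee ≈ tanh(gap/2RT), so look for a large positive gap with an accessible barrier.

The evidence for this approach is narrow and may not transfer to your enzyme. Begin with the wild type and measured mutants of opposite preferences, and require it to reproduce the reversals. Even then, trust the direction more than the percentage.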